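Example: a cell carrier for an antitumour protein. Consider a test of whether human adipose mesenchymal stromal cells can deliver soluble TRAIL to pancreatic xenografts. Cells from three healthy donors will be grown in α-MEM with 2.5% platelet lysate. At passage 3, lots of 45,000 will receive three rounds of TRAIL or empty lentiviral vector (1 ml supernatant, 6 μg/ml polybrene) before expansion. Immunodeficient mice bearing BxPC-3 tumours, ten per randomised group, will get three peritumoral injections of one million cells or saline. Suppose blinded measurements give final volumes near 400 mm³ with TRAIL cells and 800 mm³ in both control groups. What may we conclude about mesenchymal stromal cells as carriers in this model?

We may conclude that these cells work as local carriers of TRAIL in this model, roughly halving final tumour volume, provided the difference is clear against the variation between mice.

The empty-vector group matches saline, so the transduced cells alone had no evident net effect on growth. Adding the TRAIL gene produced the benefit, and randomisation and blinding make biased allocation or measurement an unlikely explanation.

Could lentivirus and polybrene have changed the cells' identity? Polybrene can slow their proliferation, but stromal cells generally keep their characteristic markers and differentiation capacity after transduction. To explain the result, the procedure would have to make the cells antitumour in itself, yet the empty-vector cells underwent the same three rounds and left tumours at 800 mm³. Delivery also requires only that the cells survive long enough to secrete active protein, with no need to differentiate, so the conclusion stands.

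Peritumoral injection of TRAIL-expressing adipose stromal cells therefore restrains BxPC-3 xenograft growth, leaving tumours about 400 mm³ smaller than either control.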